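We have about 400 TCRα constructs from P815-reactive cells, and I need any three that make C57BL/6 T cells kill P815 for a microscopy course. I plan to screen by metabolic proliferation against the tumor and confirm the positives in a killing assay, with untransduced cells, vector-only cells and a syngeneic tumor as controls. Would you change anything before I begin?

Your plan suits the job. Tumor-only proliferation screening passes over about half of the killers in this system, so anyone who wants a full inventory should also screen against H-2d splenocytes and advance chains that pass either assay. You need any three from a large panel, however, and the ones left behind cost you little. Your confirmation step will establish that the chosen chains really kill.

Screen against P815 alone, work through the positives, and stop when three kill above both controls and spare the syngeneic tumor.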